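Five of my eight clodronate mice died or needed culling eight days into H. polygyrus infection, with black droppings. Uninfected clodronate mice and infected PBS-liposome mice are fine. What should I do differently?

This is most likely intestinal bleeding as the larvae leave the gut wall, which can be fatal at a routine dose when monocytes or macrophages are impaired. I would lower the larval dose and change the depletion timing, or sample before emergence. Black droppings suggest digested blood, and H. polygyrus returns to the lumen around day eight, leaving wounds that macrophages probably help repair. Your healthy controls point to the combination being responsible.

Stop dosing and have the vet assess the three survivors today. Pallor, black stools or marked lethargy should prompt euthanasia under your agreed endpoints. Report the losses as your licence requires before repeating. Show survival beside any worm counts, since three survivors may be a biased sample.

The other main possibility is sepsis from bacteria crossing those wounds, since clodronate also removes the liver and spleen macrophages that clear them. On any freshly culled mouse, open the small intestine, measure haematocrit, culture spleen and liver aseptically, and fix duodenum. Luminal blood with a low haematocrit supports bleeding, while enteric bacteria in the organs or peritonitis supports leakage. Both can occur together. Discuss antibiotics only if cultures support it, and treat all groups alike. Recount the inoculum too, since an overdose could be tolerated only by intact mice.

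Next, pilot three or four mice per condition, as these changes may not prevent bleeding. If you used 200 larvae, try 50 to 100 in all infected groups. Halve the clodronate, for example from 200 to 100 microlitres of the usual 5 mg/ml suspension, and confirm that intestinal depletion still occurs. If your question concerns adult worms, start dosing after emergence, around days 12 to 14. If it concerns early events, collect depleted mice and matched controls on day five or six, which measures larval establishment and cell recruitment but not expulsion. Alternatively, try a single dose around infection, allowing some recovery before emergence.

Weigh daily and check twice daily from days five to eleven, looking at ear and foot colour, since a bleeding mouse can deteriorate before losing much weight. Faecal occult blood cards can give earlier warning, provided you take a baseline.

If bleeding persists, build the experiment around the early harvest. Ccr2-deficient mice are not a safe substitute, since unvaccinated knockouts can also die with intestinal bleeding around days seven to nine. You could consider anti-CSF1R, piloted just as cautiously because macrophage loss itself may be the problem.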